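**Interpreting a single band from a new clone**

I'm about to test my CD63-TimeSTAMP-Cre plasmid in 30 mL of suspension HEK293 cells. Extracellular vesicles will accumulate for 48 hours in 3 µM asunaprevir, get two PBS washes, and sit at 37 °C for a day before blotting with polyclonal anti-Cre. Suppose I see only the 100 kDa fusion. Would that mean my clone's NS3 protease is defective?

**Best answer**

Consider when your enzyme gets its chance to act: only after inhibition and transfer to new surroundings. A negative test of that sort can't distinguish a broken enzyme from conditions in which a sound one does nothing. Your protease's only chance comes inside isolated vesicles, so you could end up throwing away a good plasmid.

In fact, working TimeSTAMP gives essentially that blot. After production in asunaprevir, neither washing nor days of warmth releases appreciable Cre. Residual drug might contribute, but the cause is unproven.

Grow a culture with no asunaprevir at any stage, keeping the treated one as your uncleaved reference. Blot lysates and equal numbers of freshly purified vesicles. A functional clone should show free Cre near 38 kDa without drug, as cleavage appears slow enough to allow loading. If so, make future batches that way and skip the incubation.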